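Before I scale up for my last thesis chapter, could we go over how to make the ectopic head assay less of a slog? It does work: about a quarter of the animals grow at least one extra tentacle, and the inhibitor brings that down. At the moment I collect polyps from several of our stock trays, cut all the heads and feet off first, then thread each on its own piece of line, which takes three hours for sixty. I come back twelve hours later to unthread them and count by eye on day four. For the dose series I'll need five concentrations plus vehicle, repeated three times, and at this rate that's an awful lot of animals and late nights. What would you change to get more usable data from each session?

I'd first check which strains your trays hold. Basel and 105 respond in this assay, but AEP, the parent of most transgenic lines, may give no ectopic tentacles, so mixing it in could be lowering your yield. Use Basel or 105, and test uncertain trays separately beside Basel.

Then cut and thread in batches of ten. At present, your last animals have regenerated for about three hours longer before piercing, and recovering head inhibition may be costing you responders. Unthread in the same order so that each batch gets twelve hours, and spread the batches across treatments.

For speed, try five well spaced animals per line, with lines cut to a bevel and dishes filled beforehand. Threading first and then amputating may also help, as intact animals are easier to hold. Pool similar sized, budless polyps of one strain, starved for a day, and randomise them so that tray differences don't become dose effects.

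Before scaling up, compare twelve hours with sixteen to eighteen, using about 30 animals each. If survival and induction hold up, you can thread in the afternoon and unthread next morning. Improving the baseline pays well: detecting a halving takes about 150 animals per group from 25%, but about 60 from 50%.

Keep animals in individual wells after unthreading, photograph on days four and six, and score blind for ectopic tentacle number, hypostomes and losses. Run all six conditions each session and fit one dose response with session as a block. If induction stays at a quarter, I'd use three concentrations with a larger vehicle group.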